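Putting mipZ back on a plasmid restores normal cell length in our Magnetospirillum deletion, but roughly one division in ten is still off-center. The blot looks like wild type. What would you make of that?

My best bet is cell-to-cell variation in MipZ dose. Plasmid copy number varies, and both too little and too much MipZ disturb division, while a blot only reports the average.

First score wild type with empty vector, blind and with the same cutoff, because Magnetospirillum doesn't always divide exactly at midcell. If it also gives about one in ten, your rescue is complete.

If the excess is real, put a single copy under its native promoter into the chromosome, using Tn7 for example. Should that fail, restore the gene at its own locus. Rescue only there suggests an effect on neighboring genes or expression context, while a persisting defect suggests a second mutation. If your MipZ is tagged, try it untagged before building anything else.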